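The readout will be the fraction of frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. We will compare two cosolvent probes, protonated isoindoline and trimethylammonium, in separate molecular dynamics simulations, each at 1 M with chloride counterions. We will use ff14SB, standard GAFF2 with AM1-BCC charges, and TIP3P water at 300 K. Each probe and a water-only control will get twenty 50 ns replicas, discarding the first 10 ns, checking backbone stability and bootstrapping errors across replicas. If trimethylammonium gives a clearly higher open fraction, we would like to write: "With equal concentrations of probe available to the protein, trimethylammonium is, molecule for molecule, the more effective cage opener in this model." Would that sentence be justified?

If trimethylammonium is the better opener per molecule, it should give the higher open fraction. The issue for review is whether it could also do so without being better.

Sampling noise is one route, since 40 ns is short for some cage motions, but twenty replicas give 800 ns per condition, and bootstrapping across them should expose a difference driven by a few lucky runs. Unfolding could inflate pocket volume, but the backbone check addresses that. The water control establishes spontaneous opening, and both probes are monovalent chloride salts, so nominal ionic strength is matched.

The words "available to the protein" are harder to support, because 1 M describes only what is put in the box. At that concentration, each probe has about 1.7 nm³ of solution, placing neighbours roughly 1.2 nm apart. Trimethylammonium is small, has no aromatic surface and should stay largely dispersed. Protonated isoindoline has a flat, fused ring system that can stack and associate hydrophobically. Its charge does not rule this out, since the screening length at 1 M is only about 0.3 nm and chloride can bridge ammonium groups. Nor are standard GAFF2 parameters with AM1-BCC charges tuned to reproduce the activity of such concentrated solutions.

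Isoindoline could therefore collect into clusters, leaving far less free probe around the cage. Trimethylammonium would then appear superior even if a free isoindoline cation were equally or more effective. This clustering is a risk rather than an observation, but it could recur in every replica with a stable backbone and tight error bars. None of the planned checks distinguishes it from the claimed result.

The sentence would thus not be justified by the open fractions alone. Before using it, the authors should measure probe cluster sizes and free monomer concentrations away from the protein over the analysed frames, which needs no new simulation. If both probes remain dispersed at comparable free concentrations, the sentence can stand. If they do not, the claim should be limited to greater opening at equal nominal loading, and "molecule for molecule" should await a repeat at a concentration low enough to keep both dispersed.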